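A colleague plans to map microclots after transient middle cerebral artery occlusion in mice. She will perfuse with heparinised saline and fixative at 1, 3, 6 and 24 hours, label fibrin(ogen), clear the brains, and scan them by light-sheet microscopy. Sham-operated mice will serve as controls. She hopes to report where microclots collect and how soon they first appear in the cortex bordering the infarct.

The plan suits the map of lodged clots, but the starting time needs a measurement in living mice. In Plasmodium chabaudi-infected IL-10 knockouts, live imaging reveals transient, moving coagula at a stage when perfused sections are inconclusive. Whether stroke has a similar stage is an open question. A cleared brain offers far more volume than a section, but it still captures one moment after perfusion.

I recommend the following additions.

1. Set aside stroke and sham mice for live imaging, and withhold heparin pretreatment as a precaution.
2. Give 100 µL of Alexa 488-conjugated fibrinogen at 1.5 mg/mL intravenously, both 48 and 24 hours ahead. Use intraperitoneal 2% Evans blue at 4 mL/kg to show plasma. For a GFP line, substitute the Alexa 647 conjugate and drop the Evans blue.
3. Under anaesthesia, thin the skull over the expected border zone. Begin imaging before the one-hour collection point and cover the later times too.
4. Acquire two-photon stacks at 4–6 positions and time series of 15–45 minutes. Look for bright aggregates against the dim circulating label, and for stopped flow, since some blockages stay dark.
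5. Count moving and stationary objects separately on coded recordings, and identify the earliest excess over shams. Describe them as fibrin(ogen)-positive, because the label reports both forms.

Simply omitting perfusion is not a dependable substitute, as loss of loose clots during flushing is only a possibility. To try it, she should divide stroke and sham animals at the earliest suspected time between perfusion and heparin-free immersion fixation. She should stain them together and count blind against each preparation's own shams, because residual plasma and clots formed after death can raise background. An excess in either calls for earlier sampling, while no excess still calls for live imaging.

She should proceed with light-sheet mapping for established and deep clots, and take the onset time for superficial cortex from the recordings.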